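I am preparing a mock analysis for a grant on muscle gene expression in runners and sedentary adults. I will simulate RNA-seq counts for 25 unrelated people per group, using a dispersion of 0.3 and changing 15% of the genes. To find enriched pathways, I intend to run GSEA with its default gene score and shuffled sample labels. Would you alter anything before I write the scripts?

Your plan can stand. Shuffling sample labels gives many falsely enriched sets when simulated replicates are extremely alike, with dispersions of 0.01 or under, and that is when unweighted preranked GSEA becomes the default. You are using 0.3, where those errors seldom if ever appear. Twenty-five people per group also provide ample rearrangements, and shuffling whole samples will preserve correlations between genes once you have real biopsies. Write the scripts with the signal-to-noise score and 1,000 sample permutations, and read the false discovery rates in the ordinary way.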